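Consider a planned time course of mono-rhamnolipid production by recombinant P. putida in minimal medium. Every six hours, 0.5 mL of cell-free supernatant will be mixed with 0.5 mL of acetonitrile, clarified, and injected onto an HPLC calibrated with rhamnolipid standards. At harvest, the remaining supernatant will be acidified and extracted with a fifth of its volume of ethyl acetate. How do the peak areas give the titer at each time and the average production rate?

Begin with the path from culture to detector. When acidic supernatant of this kind is extracted with so little ethyl acetate, about a third to three quarters of the rhamnolipid fails to appear in the clear solvent. A titer derived from that extract would be too low.

These samples take a different path. They are mixed with acetonitrile and injected without passing through the extraction, so the ordinary dilution calculation applies.

For a linear calibration with slope k and intercept b, a peak area A gives the vial concentration:

c = (A − b)/k

The rhamnolipid in the nominal 1.0 mL mixture came from 0.5 mL of supernatant. Conservation of mass gives titer × 0.5 mL = c × 1.0 mL, so the titer is T = 2c. Between two sampling times, the average volumetric production rate is:

rate = (T₂ − T₁)/(t₂ − t₁)

The harvest extraction enters neither expression, so these numbers need no recovery factor and no adjustment of pH. Double each vial concentration, and divide the change between consecutive titers by six hours to report the rate.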